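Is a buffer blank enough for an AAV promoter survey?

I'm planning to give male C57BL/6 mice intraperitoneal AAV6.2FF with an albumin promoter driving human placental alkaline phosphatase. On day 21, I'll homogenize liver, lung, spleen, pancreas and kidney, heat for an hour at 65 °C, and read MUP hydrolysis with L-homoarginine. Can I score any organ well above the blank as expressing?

That rule will mislead you for kidney. Under your conditions, kidney homogenates read high even from mice given only PBS, so you could wrongly conclude that your promoter leaks. Your other four organs have no comparable background. A heat-stable mouse phosphatase might be responsible, or the ordinary kidney enzyme might be incompletely suppressed, but neither explanation is proven.

The essential addition is a PBS group whose kidneys go on the plate beside the treated ones, at equal protein. Neither buffer nor another organ can show you what kidney contributes by itself.

Before homogenizing, put a piece of each kidney in paraformaldehyde. Stain treated and PBS pieces with nitroblue tetrazolium and X-Phos, together with tissue you know is positive. Score kidney as expressing only when it reads above the PBS kidneys and the stain, or reporter mRNA, backs that up.

Similarly high readings with negative staining mean that the signal is background. Because faint expression could escape detection, write "no detectable staining", omit kidney from your quantitative comparison, and explain the omission in the legend.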